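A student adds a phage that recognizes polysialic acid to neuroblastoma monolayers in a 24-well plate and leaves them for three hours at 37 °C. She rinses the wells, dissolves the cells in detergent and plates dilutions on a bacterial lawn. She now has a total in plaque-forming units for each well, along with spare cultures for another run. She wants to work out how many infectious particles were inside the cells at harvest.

Taking that total as uptake would credit the cells with phage that never entered. Let I be internal phage, S surface phage and f the fraction of S remaining infectious and attached after washing. The lysate contains L = I + fS. If S is 200 times I, even f = 0.01 triples the estimate.

We must therefore shrink f while keeping cells intact. Acid can damage them yet strip incompletely, and proteases only partly inactivate this phage. Reversible binding offers another route, because excess soluble receptor occupies binding sites as they come free.

Incubate three times for five minutes at 37 °C in fresh medium with 1 mg/mL polysialic acid. Wash five times with PBS, trypsinize briefly, pellet and wash twice more. Lyse one sample and leave its identically processed partner intact.

Intact cells expose only external phage, so their titer is U ≈ fS. Hence I ≈ L − U, which is reliable only when U is much smaller than L.

Support comes from one phage and one cell line, so verify that cells loaded at 4 °C strip to background.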